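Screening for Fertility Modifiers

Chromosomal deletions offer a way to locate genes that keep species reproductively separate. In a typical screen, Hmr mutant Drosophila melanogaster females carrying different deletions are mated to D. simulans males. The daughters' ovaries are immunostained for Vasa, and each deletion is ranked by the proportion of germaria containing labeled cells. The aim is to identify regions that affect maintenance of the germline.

Such a ranking is meaningful only if the stain reveals the youngest germ cells. The widely used DSHB rat monoclonal recognizes the melanogaster form of Vasa and misses the simulans form, which may be the only one detectable in hybrids until after stage 3. A deletion that preserves early germ cells could therefore be discarded as ineffective. Neither bright melanogaster controls nor a whole-ovary Western band excludes this error.

Build the screen around an antibody that labels germaria in each parental species. For a rabbit polyclonal, 1:500 after 30 minutes in 3.7% formaldehyde is a starting point, but every serum needs validation. Adjust the microscope on hybrid germaria, where signal may be faint. Verify apparent vacancies with Traffic jam, which marks somatic cells, and alpha-spectrin, which reveals germline spectrosomes and fusomes. Substantial real loss is expected. For each deletion, report occupied over total germaria, the antibody and the rule for selecting ovaries.

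The expression delay has not been established across strains. Co-stain each background with both antibodies to learn how many occupied germaria the monoclonal overlooks.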